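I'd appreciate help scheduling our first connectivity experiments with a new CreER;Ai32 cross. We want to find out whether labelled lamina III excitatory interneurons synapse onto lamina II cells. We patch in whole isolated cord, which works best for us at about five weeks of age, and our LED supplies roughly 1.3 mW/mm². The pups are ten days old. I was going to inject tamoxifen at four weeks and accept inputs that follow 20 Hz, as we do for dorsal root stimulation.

Bring the injection forward to postnatal day 14. Your schedule leaves one week for expression, when you should expect roughly ten picoamps and no spikes. Three weeks should give on the order of a hundred picoamps, with the tissue still five weeks old.

Those figures reflect a single line, so begin by patching your own labelled cells. Record peak current to a 500 ms light step at −70 mV, graph it against days after injection, and settle on one delay for every cohort.

Next, switch to current clamp and score firing probability and jitter from rest at 0.1, 2 and 10 Hz with that LED. Drop the 20 Hz requirement. Some interneurons miss spikes at just 2 Hz even with constitutive expression, so you could discard real synapses.

Then survey lamina II, initially giving each cell ten 5 ms pulses at 0.1 Hz. Look for prompt responses with little latency variation, and test them in tetrodotoxin with 4-aminopyridine. Trust a negative only when the same stimulus demonstrably fires the lamina III cells.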